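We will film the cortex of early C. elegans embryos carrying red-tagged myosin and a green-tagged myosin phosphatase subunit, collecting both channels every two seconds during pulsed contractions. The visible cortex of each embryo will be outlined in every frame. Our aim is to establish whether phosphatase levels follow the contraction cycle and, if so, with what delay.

The primary readout will be intensity within individual myosin foci. In fly follicle cells, phosphatase oscillates at the basal myosin patch while its average across the basal surface barely changes. The worm cortex could behave similarly, so a cortex-wide average alone will not settle our question.

1. We will draw a small region on each focus using the myosin channel, and move it with the focus.
2. We will extract both channels from that region and from the full outline, repeating with smaller and larger regions to test sensitivity to size.
3. Each trace will be corrected for bleaching and divided by its mean.
4. The delay will be the τ maximizing corr[myosin(t), phosphatase(t + τ)], with positive values placing phosphatase later.
5. An inert fluorophore will be analyzed identically to detect changes due to contraction or focus.

If both scales show the same pulses, we will accept the cortical average as adequate. If only the foci show pulses beyond those of the inert control, we will report local enrichment and take the delay from the foci.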